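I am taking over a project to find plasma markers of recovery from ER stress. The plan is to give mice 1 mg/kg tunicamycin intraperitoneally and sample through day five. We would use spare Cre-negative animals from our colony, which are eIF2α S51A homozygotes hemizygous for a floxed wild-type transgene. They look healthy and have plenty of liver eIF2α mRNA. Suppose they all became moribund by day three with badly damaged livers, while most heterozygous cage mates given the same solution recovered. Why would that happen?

I should build the recovery series on Cre-negative heterozygous transgene carriers and analyze the homozygotes separately, as possible partial loss-of-function mutants. If one endogenous copy might be insufficient for normal recovery, I should add wild-type mice too.

That outcome is how this line behaves. The transgene restores survival and apparent resting health, but at this dose the homozygotes suffer extensive hepatocyte death and die within three days. Most heterozygous carriers survive. Looking well in the cage cannot show that a mouse has full function under stress.

The reason is less settled. These mice still make the mutant protein, and although the transgene raises total liver eIF2α mRNA many times over, it raises protein by less than half. Too little wild-type protein is the likely explanation. Uneven expression could instead leave some cells or tissues unrescued, so I can't assume that simply raising expression would fix things. Another bulk qPCR would not decide between the two.

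Changing animals doesn't depend on settling that, and our cross may already supply the carriers. If I ever need homozygotes to stand in for normal mice, I must first challenge a few beside heterozygous carrier littermates. I would follow weight, clinical signs and ALT for all five days, with humane endpoints agreed beforehand. If they matched, I would confirm the match on the plasma markers themselves. Any change of stressor, dose or duration would mean checking again.

If I want samples from homozygotes for their own sake, the first thing to try is earlier collection, starting at 24 hours or sooner. For later samples I would pilot a lower dose. Neither change is guaranteed to work, and surviving until collection would not make them normal.

For this project I need ordinary recovery through day five, so I will request heterozygous carriers and leave the spare homozygotes out of that series.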